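A microscopist would naturally assume that two proteins with identical tags make a fair comparison. Yet an overproduced mutant kinase carrying GFP can pile up at ciliary tips, unlike its normal counterpart, and stop doing so with another tag. GFP possibly self-associates where the mutant is concentrated. Sharing a label doesn't guarantee that its influence cancels.

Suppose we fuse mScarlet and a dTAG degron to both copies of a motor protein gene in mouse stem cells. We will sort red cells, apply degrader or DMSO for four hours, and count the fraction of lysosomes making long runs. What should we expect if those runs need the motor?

| Part | Cilia | Stem cells |
|---|---|---|
| Shared label | GFP | mScarlet and degron |
| Intended variable | Mutation | Depletion |
| Possible interference | Added stickiness | Weakened motor |
| Resulting error | False phenotype | Missed phenotype |

Expect fewer runs only if the fusion works. If it is already too feeble to sustain them, both groups will look alike. This is a suspicion for motors, resting on one parasite kinase where bulk is probably responsible.

**What to do:** Changing colour would keep the bulk. A fluorescent protein can conceal a depletion effect even when degradation is complete and other phenotypes respond, so use only the degron and a short epitope. Genotype clones and blot for depletion. Compare parental and tagged cells under both treatments, in three biological replicates, looking for equal DMSO baselines and no degrader effect on the parent.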